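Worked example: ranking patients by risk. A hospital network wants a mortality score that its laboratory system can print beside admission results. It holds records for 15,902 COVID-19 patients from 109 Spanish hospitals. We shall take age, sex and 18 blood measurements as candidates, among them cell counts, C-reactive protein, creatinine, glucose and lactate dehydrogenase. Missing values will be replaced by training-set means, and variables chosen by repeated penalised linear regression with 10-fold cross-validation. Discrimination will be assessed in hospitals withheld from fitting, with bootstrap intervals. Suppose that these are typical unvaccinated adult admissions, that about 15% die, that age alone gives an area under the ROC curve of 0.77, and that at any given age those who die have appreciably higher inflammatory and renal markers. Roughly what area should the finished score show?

You can estimate this by turning the area into a separation between those who die and those who survive. For roughly normal scores with similar spread, 0.77 corresponds to about 1.05 standard deviations. Your markers differ at any given age, so they add information. They overlap with one another, but a combined independent separation of roughly 0.8 to 1.2 is reasonable for inflammation, renal function and tissue injury. Independent separations add in quadrature, giving about 1.3 to 1.6, or areas of roughly 0.82 to 0.87.

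One concern is that you leave out pre-existing illnesses. To matter much, they would have to carry substantial information beyond your inputs, yet age already tracks much chronic disease, while creatinine, glucose and cell counts reflect some of the rest. Even a further independent separation of 0.4 would add only about 0.01 to the area. Their absence also takes nothing away from the signal you do have.

Mean imputation and a linear fit could blunt that signal, since laboratory values are skewed and death is binary. However, the area depends only on ranking, and linear and logistic scores usually rank patients similarly at 15% mortality. Losing a fifth of the laboratory information to missing values would cost roughly 0.01 to 0.02. Differences between hospitals should also cost little, provided units agree, because you are fitting across many sites and testing within the same network.

You should expect an area of about 0.85 in the withheld hospitals, with a rough plausible range of 0.82 to 0.87, clearly better than age alone. That means a patient who dies would outrank a survivor in about 85% of such pairs.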